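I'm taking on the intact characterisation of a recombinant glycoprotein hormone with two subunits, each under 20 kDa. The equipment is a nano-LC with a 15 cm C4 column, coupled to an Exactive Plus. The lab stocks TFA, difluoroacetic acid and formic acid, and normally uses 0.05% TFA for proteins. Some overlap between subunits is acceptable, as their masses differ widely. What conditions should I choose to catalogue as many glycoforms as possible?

The usual additive buys sharp peaks by associating with the analyte, and I'd be relying on a later step to undo that association. Such a step is easy to overrate. A voltage can be at its limit and still deposit too little energy, while a small setting elsewhere does the job. For me, failure would mean each glycoform trailing TFA satellites, crowding the spectrum and costing me the faint species I'm meant to catalogue.

I couldn't work out from first principles which setting wins. For this instrument it appears to be All Ion Fragmentation, which at 10 eV reduces TFA adducts from roughly 30% to 3%, where 100 V of in-source CID can make no difference. The gas-filled collision cell probably passes on energy better.

So I'll use All Ion Fragmentation at 10 eV, with 0.05% difluoroacetic acid as the sole modifier. Half-strength TFA or a blend would still give TFA adducts. I won't go up to 0.1% to recover separation, as that sacrifices weak glycoforms. Because the supporting evidence is narrow, I'll check three glycoforms of differing abundance, in triplicate, for satellites at multiples of 96.002 Da. I'll also run with the collision energy off, to make sure I'm not stripping sialic acid.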